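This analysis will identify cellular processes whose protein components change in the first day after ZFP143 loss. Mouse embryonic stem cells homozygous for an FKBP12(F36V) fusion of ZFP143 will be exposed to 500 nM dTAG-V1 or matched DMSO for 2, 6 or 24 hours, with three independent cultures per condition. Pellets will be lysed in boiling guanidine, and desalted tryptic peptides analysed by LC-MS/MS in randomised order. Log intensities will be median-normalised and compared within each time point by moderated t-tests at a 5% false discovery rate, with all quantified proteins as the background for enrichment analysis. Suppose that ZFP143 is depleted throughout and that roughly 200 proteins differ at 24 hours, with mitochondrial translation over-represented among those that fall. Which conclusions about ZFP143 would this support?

My first question is whether the compound could produce this pattern by itself, since a DMSO comparison changes both ZFP143 and drug exposure. dTAG-V1 recruits VHL through a ligand shaped for the engineered F36V pocket, which largely spares native FKBP12, and 500 nM is an ordinary working concentration. To overturn the result, it would have to account for much of a 200-protein response, including a coordinated fall in mitochondrial translation. A few stray changes are possible, but that scale is unlikely for such a selective degrader. Treating untagged cells would help confirm individual hits, though I would expect the enrichment to survive.

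I also wonder whether normalisation could manufacture the decline. That would require a broad, lopsided shift in the proteome, and 200 changes among what is probably several thousand proteins should barely move the median. Using quantified proteins as the background also guards against enrichment arising simply because mitochondrial proteins are readily detected.

I would therefore conclude that ZFP143 is needed to maintain normal levels of a subset of proteins in these cells, notably components of mitochondrial translation, and that its loss shows within a day. Little change at 2 or 6 hours would be unsurprising, because existing proteins must decay or be diluted by growth. The result fits ZFP143 activating the corresponding nuclear genes, but 24 hours allows indirect effects, including the loss of unassembled ribosomal subunits when a partner runs short. Claiming direct regulation would need promoter occupancy and early nascent transcription, while claiming impaired mitochondrial translation or respiration would need functional measurements.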